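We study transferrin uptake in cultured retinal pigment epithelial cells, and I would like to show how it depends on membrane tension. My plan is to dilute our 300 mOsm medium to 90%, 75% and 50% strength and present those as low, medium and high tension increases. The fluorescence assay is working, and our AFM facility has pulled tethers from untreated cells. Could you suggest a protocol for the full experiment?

Cells can compensate for moderate osmotic shocks, so three dilutions need not produce three tensions. In chemoattractant-stimulated HL-60 cells, even half-strength medium can leave tether force unchanged, while quarter-strength medium raises it. All your treatments could fall within a similar buffered range. The literature is mixed and your epithelial cells may respond much sooner, so begin by checking where their force starts to climb.

**Widen the pilot.** Keep your doses, and add 100 mOsm, 75 mOsm and an isotonic mock treatment. To reach osmolarity C from volume V of your medium, add V(300/C − 1) of water. Hold transferrin and any stimulants constant. Look at the cells first for persistent protrusions, which may indicate buffering, and for damage.

**Collect paired forces.** Ask the facility to sample each cell before treatment and about five minutes afterward, adding your uptake time point if it differs. They should bring a concanavalin A-coated cantilever into contact at 100 pN for 5–10 seconds, pull back 10 µm, and wait. The drop when the tether breaks is the static force F.

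**Filter and convert.** Keep only single-step breaks occurring within 15 seconds, to avoid multiple or actin-filled tethers. Apparent tension is T = F²/(8π²B), where the bending rigidity B is assumed to remain near 2.7 × 10⁻¹⁹ J.

**Select the treatment.** Run uptake at the least severe dilution that dependably increases force within cells. Present several tension levels only if the forces distinguish them. WAVE2 displacement and Akt S473 phosphorylation are useful supporting signs in neutrophil-like cells, but would need validation in yours.

**Confirm independently.** Dilution can affect endocytosis through routes other than tension. Repeat the key comparison in normal medium with a 40% radial substrate stretch, if your cells tolerate it, against cells grown on a pre-stretched surface.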